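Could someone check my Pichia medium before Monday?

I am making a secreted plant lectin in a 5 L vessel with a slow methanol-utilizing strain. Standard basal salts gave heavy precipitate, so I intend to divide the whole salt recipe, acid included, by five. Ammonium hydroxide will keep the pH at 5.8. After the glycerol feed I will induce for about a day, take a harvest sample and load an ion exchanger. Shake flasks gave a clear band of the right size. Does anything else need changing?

Yes. Put about 5 g/L ammonium chloride in before you inoculate, even though your base is ammonia. Without it, proteolysis can start suddenly and consume all your lectin, and a daily sample may only tell you afterward.

Your initial ammonium comes from neutralizing phosphoric acid. At your pH, with everything in mM:

Ammonium ≈ 1.1 × phosphoric acid − KOH + ammonium from added salts.

Dividing by five takes you from about 350 to 70 mM, the nitrogen in just 12 g/L dry cells. The base pump responds to pH, so it may let that reserve run down.

1. For each liter, use 5.3 mL of 85% phosphoric acid, 0.2 g calcium sulfate, 3.5 g potassium sulfate, 2.8 g magnesium sulfate heptahydrate and 0.8 g KOH, plus your normal glycerol and trace salts.
2. Dissolve 5 to 6 g/L ammonium chloride, worth about 100 mM, and then set the pH with ammonia. Ammonium sulfate at 6 to 7 g/L supplies similar nitrogen, but test it first.
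3. Expect around 12 mS/cm more starting conductivity, and dilute or diafilter before your column. Lower the dose only once a comparison run gives intact lectin.
4. From the glycerol feed onward, assay ammonium and save supernatant every few hours. Supplement early if ammonium heads toward zero. Use reducing gels, because disulfides can hold cut pieces together. A band that comes and goes means degradation, which your single harvest sample could make look like poor expression.
5. Harvest when intact lectin peaks. If it degrades despite plentiful ammonium, try a shorter induction and less biomass.

The support for this is limited process experience with a few related proteins, with reduced copper and EDTA also in play. Starvation as the trigger is unproven, and some clipping may remain, so let your time course decide. Above roughly 55 g/L dry weight, or with faster strains or longer inductions, you may need more ammonium, phosphate, potassium and magnesium.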